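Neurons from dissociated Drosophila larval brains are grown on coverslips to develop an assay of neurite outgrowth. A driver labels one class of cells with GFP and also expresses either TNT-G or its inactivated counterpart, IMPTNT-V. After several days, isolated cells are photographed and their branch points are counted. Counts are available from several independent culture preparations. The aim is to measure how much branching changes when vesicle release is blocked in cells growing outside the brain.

Begin with what contributes to a count. A cell carrying only the driver and GFP grows some mean number of branches, R. Expressing IMPTNT-V changes that number by an amount c, which includes any burden of making the protein and any activity it retains. Expressing TNT-G changes it by a total amount d. The two measured means are therefore I = R + c and T = R + d.

Subtracting gives T − I = d − c. This equals the total change only when c is zero, which cannot be assumed because IMPTNT-V can itself affect branching slightly. If c were a third of d, the subtraction would recover only two thirds of the change. If they were equal, it would give zero although both cultures had changed. Two means cannot determine three unknowns, however many cells are traced, so R has to be measured.

1. Prepare GFP-only cultures in parallel with both toxin lines, matching the driver, genetic background, medium and plating density.
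2. Count isolated cells, checking that GFP brightness does not account for differences. Where dendritic and presynaptic branches can be distinguished, score them separately, because opposite changes can cancel.
3. Average within each independent preparation, and use those averages as replicates.
4. Calculate d = T − R, c = I − R and d − c = T − I, each with a confidence interval.
5. Regard c as negligible only if its interval excludes every shift big enough to matter. If c is a fraction of d, the two-line comparison understates the total. If they match, the counts cannot separate residual activity from a nonspecific effect.
6. Repeat with Kir2.1 before crediting lost neural activity, since disrupted vesicle trafficking could hinder outgrowth directly.

Support for a nonzero c comes from one type of neuron, and its cause is unsettled. No borrowed value can correct these cultures. Two groups may reveal a large effect, but measuring a subtle one calls for all three.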